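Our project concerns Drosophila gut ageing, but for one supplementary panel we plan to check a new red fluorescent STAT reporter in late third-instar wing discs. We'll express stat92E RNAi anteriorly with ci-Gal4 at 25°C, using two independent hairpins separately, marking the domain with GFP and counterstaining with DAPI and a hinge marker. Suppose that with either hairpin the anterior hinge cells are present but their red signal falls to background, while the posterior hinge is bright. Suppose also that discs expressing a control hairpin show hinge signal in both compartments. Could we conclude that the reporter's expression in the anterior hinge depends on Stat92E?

The first thing to ask is whether the hairpins could remove the red signal by some route other than Stat92E. An off-target transcript, including the reporter's own mRNA, is conceivable for one hairpin, but two independent sequences are very unlikely to share it. Gal4, GFP and engagement of the RNAi machinery are also present in your control discs, where the anterior hinge still glows. That control also shows that the reporter has no inherent posterior bias.

The next possibility is that the cells that would have made the signal are gone or have become something else. This is a real concern in the hinge, whose growth and patterning require JAK/STAT activity, and ci-Gal4 acts from early in development. However, you stipulate that the anterior hinge cells are present, as judged with DAPI and a hinge marker. The domain might be smaller, but having fewer cells would not reduce the signal in the remaining ones to background.

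Signal could also be lost between the tissue and the image, through fixation, bleaching or a fold lying outside the focal plane. The bright posterior hinge has been through the same handling in the same disc, and the counterstains show that you are imaging the anterior cells. GFP bleed-through would add red signal anteriorly, as would the persistence of a stable fluorescent protein, so both work against the result you describe. Any spread of effects into the posterior compartment would not explain why the anterior is dark compared with control discs.

The experiment does not distinguish direct binding of Stat92E to the reporter from regulation through an intermediate, nor does it establish how the reporter behaves in the gut, but your statement claims neither. So yes, with those results you could conclude that reporter expression in the anterior hinge depends on Stat92E. There is little risk of being misled, and you can make the panel as planned.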